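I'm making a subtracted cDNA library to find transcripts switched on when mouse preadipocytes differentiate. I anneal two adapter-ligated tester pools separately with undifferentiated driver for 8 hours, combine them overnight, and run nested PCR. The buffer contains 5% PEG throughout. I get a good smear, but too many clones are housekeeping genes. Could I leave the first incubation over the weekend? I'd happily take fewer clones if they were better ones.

Best answer: You may get no clones at all unless you also push the second hybridization harder. Amplifiable molecules need both adapters, so they form after mixing, from whatever is still single-stranded. Beyond roughly 18 hours, those leftovers can be too dilute to pair usefully in unchanged buffer.

Run the first incubation for about 45 hours, combine without denaturing, and raise PEG to 15% by adding 2.5 µl of 55% stock per 10 µl. Then allow another 24 hours. Crowding restarts the annealing. If you can't add PEG, stay at 8 hours.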